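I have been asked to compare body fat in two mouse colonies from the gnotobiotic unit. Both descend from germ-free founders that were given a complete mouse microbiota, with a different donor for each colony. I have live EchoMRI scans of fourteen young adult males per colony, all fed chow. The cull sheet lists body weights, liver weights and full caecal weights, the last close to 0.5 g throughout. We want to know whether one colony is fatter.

Is there any reason to doubt these scans? There would be if one group had the greatly enlarged caeca of germ-free mice, whose contents can register unpredictably as fat. I would then need blindly dissected depot weights. But only the founders were germ-free. The animals actually scanned were intact, and half a gram is a normal caecum in both colonies, so that concern does not apply. I will take scanned fat as my outcome, compare the colonies as usual, and report the difference in grams with its confidence interval.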